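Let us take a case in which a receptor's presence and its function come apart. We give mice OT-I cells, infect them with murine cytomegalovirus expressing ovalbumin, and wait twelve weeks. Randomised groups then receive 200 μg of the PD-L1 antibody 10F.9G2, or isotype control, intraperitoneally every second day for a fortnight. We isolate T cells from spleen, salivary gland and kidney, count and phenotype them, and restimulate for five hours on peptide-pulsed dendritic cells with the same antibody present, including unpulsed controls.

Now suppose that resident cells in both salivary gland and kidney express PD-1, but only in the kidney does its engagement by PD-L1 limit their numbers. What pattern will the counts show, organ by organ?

Let's first ask whether the antibody gets where it must act. We give seven or so doses of 200 μg, each roughly 10 mg/kg. IgG passes from the peritoneum into blood within hours and into tissue interstitium over hours to days, and both kidney and salivary gland have fenestrated capillaries. To hide an effect, exposure would have to stay below blocking levels for most of a fortnight, which is unlikely with this schedule.

Next we ask which cells we are counting. Kidney preparations include blood-borne OT-I cells, and this virus maintains a large circulating population. Those could dilute the resident change, or add to it if they expand. They would have to dominate the preparation to conceal it, and our phenotyping lets us count CD69-positive resident-type cells separately. A brief intravenous label would sharpen that distinction.

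Now we apply the premise. In kidney, blockade removes a restraint on numbers, so cells can accumulate through division or better survival. In salivary gland, PD-1 is present but does not set population size, so blocking its ligand leaves numbers alone. The antibody in the restimulation might alter cytokine output, but it comes after counting.

We therefore expect more resident OT-I cells per kidney with anti-PD-L1 than with isotype, and similar salivary gland counts in both groups, despite PD-1 staining in both organs. The premise does not fix the spleen's response, but its mostly PD-1-low memory and inflationary cells should change little. The rise should be selective for kidney, though we cannot predict its size.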